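In its standard buffer, with 10 mM magnesium, the repair enzyme APE1 readily cuts DNA at a missing base but barely touches such a site carrying a peptide. With little magnesium and slight acidity, the apparently resistant site is slowly cut. Nobody knows why.

Analysis settings can be equally partial. Recordings of the brain's position-coding grid cells show a clearer doughnut-shaped pattern than simple simulations when only highly active moments are kept, but random selection reverses the order. In both cases, a uniform procedure suits one candidate better than another.

**Worked case**

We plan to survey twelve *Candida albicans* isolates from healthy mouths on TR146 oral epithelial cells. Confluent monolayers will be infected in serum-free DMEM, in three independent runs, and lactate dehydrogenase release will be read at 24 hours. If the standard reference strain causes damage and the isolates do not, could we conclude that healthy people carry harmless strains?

Diverse candidates again face just one condition, which confounds inability with unsuitable surroundings. The reference resembles the ordinary DNA site: its success shows that the assay works for it. The oral isolates might, like the peptide-bearing site, respond elsewhere, so calling them harmless would be premature.

There is a specific reason for doubt. Damage requires hyphae, and most vaginal isolates, unlike the reference, form them poorly in serum-free DMEM. For oral isolates this remains a suspicion, so compare DMEM directly with serum-free, phenol red-free RPMI-1640. Start with one yeast per 100 epithelial cells for 24 hours, which distinguishes vaginal isolates in RPMI. Include reference and uninfected wells in each medium, and check that the monolayers tolerate both. If DMEM is concealing damage, hyphae and enzyme release should rise together in RPMI, and the survey should be run there.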